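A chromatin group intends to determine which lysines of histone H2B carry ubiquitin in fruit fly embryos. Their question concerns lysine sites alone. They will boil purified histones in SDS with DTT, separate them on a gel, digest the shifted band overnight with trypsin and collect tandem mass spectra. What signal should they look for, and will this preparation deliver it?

The signal follows from how ubiquitin is attached and cut.

1. Ubiquitin joins its target through its terminal carboxyl group. Trypsin cuts ubiquitin after its last arginine, leaving two glycine residues on the target.

2. Each glycine residue contributes 57.02146 Da, so the peptide gains 2 × 57.02146 = 114.0429 Da. At charge z, its m/z rises by 114.0429/z.

3. Fragments containing the modified residue carry that extra mass, while the others do not. The boundary between them locates the site.

4. The signal requires the attachment to survive preparation. That becomes a concern for cysteine thioesters exposed to thiols, and for scarce serine esters exposed to heat or long, mildly alkaline digestion.

5. This group is mapping only lysines. Their isopeptide bonds withstand boiling, DTT and overnight trypsin, so the requirement is already met.

The group should therefore prepare the histones as planned, with the customary avoidance of iodoacetamide, whose double adduct mimics diglycine. They should search for +114.0429 Da on lysine, allow missed cleavages at modified lysines, and assign sites from the fragments.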